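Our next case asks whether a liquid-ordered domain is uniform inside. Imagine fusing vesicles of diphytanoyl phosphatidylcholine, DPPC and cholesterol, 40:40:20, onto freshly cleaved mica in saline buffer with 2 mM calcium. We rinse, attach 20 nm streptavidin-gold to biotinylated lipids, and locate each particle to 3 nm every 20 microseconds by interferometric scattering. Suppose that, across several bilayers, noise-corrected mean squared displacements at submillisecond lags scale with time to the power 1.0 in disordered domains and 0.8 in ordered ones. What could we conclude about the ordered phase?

Let's start with what a uniform fluid predicts. At these lags, greater viscosity lowers the diffusion coefficient but leaves the exponent at one. An exponent of 0.8 means mobility falls as the lipid explores farther, so tighter packing alone won't explain it.

Could the mica be catching lipids? Freshly cleaved mica is atomically flat, a thin water layer separates it from the bilayer, and our gold labels the upper leaflet. More tellingly, the disordered domains sit on the same mica in the same buffer and give 1.0. General sticking to the support is therefore unlikely. We would need a patchy interaction that acts only on ordered domains and reaches across the bilayer. The support might influence how those domains pack, which limits extrapolation to free membranes, but that would still be structure in our membrane.

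Could the measurement bend the curve? If we take a rough ordered-phase coefficient of 0.3 µm²/s, the true mean squared displacement per frame is 24 nm², against a noise offset of 36 nm². The correction matters, but we would have to leave roughly half that offset or more behind to mimic 0.8 over a decade of lags. That is unlikely with well-measured precision, and refitting without the first few lags would expose it. As for the gold, its drag or attachment to several lipids would mainly slow diffusion in a uniform fluid without changing the exponent.

We can reasonably conclude that the ordered phase in these supported bilayers is not uniform as a diffusing lipid experiences it. It hinders motion on scales of roughly tens of nanometres or less at submillisecond times, while the disordered phase behaves as a simple fluid. Small, tightly packed DPPC-rich regions acting as obstacles or temporary confinement zones would fit, although the exponent alone doesn't establish their composition, size or lifetime.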